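A hearing researcher would naturally assume that a brain following a pulsing tone responds at its strongest frequency. Some healthy listeners, however, register only at a weaker neighboring frequency, possibly because neural sources cancel, and a single-frequency test misses them.

A metabolite analyst may similarly assume that useful ions are intense. On some instruments, the default threshold removes faint companion ions needed to assign molecular masses. Defining signal by its most conspicuous form loses the other forms.

**Exercise**

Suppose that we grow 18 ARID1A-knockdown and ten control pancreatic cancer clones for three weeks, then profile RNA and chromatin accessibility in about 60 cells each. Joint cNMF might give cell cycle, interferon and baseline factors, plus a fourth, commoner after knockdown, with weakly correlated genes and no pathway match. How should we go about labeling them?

**Solution**

Three factors offer an easy standard, but making it mandatory would reject anything real that behaves differently. They are the strong frequency and the intense ions, and the fourth is the easily missed signal. Calling it residual could erase a widespread knockdown response. Merely lowering a threshold won't suffice, though, since naming it as a state would imply that its cells are alike.

It may be an axis of transcriptional variability, probably assembled from cells expressing different gene subsets. Build null factors from 30 gene-wise shuffles at the same rank. Check whether its top 5% of cells are less similar than the nulls', and whether usage predicts within-clone spread better. Repeat at matched depth and among knockdowns alone, then look for a positive correlation with ATAC peak entropy. If everything agrees, label it a signature-poor variability axis, which may return with different genes.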